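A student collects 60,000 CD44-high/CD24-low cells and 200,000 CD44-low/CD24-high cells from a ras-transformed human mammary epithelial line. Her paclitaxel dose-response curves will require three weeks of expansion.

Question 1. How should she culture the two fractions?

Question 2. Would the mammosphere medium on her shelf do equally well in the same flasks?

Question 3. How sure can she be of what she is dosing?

Answer 1. She should expand both as adherent cultures in DMEM:F12 (1:1) containing 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. This can maintain both identities for roughly a month.

Answer 2. No. Despite its reputation, that serum-free medium lets attached stem-like cells generate CD44-low/CD24-high epithelial cells within a fortnight, and her non-stem fraction would probably die.

Answer 3. Findings differ between laboratories, so she must verify CD44 and CD24 herself, every week and on the day she adds paclitaxel.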